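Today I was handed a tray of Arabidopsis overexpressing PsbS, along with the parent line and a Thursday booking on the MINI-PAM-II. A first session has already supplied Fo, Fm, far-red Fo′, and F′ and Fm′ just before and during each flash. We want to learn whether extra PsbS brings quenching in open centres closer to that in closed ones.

My answer hangs on a small dip below Fo, which the instrument could partly hide if its far-red brightens the measuring light. Thursday therefore starts with an inert fluorescent standard: g = far-red-on signal / far-red-off signal. I'll divide far-red readings by g, remove photosystem I background from everything (testing around 30% of Fo), and obtain open-centre quenching as (Fo/Fo′ − 1) × Fm/Fo.

For confirmation, I'll plot each leaf's Fm/F′ − 1 against Fm/Fm′ − 1, using reopened centres only. The slope estimates open/closed quenching from readings too close together for appreciable relaxation.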